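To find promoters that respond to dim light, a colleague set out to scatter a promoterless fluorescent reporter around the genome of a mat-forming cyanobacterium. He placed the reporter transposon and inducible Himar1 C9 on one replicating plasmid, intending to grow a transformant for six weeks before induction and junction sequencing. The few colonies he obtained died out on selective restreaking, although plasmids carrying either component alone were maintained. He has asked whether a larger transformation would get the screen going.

More transformants would probably fade too. The controls suggest, without proving, that transposition before induction is causing losses that accumulate with each generation. He needs the most active enzyme that this host can carry for six weeks.

He should try Himar1 E137K, retaining glutamine 131, controlled by both an inducible promoter and a riboswitch. Its suitability here is untested, so he should passage it under selection beside empty vector for the full period. If it also declines, he should try Q131R-only or wild-type enzyme. Inducing more cells can then offset the lower activity.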